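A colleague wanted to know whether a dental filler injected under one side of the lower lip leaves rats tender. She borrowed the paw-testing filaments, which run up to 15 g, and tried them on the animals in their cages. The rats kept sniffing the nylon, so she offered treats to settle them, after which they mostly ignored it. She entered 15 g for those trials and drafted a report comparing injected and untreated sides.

Food was a sensible idea, but these entries cannot establish that the filler is painless. Chin thresholds in eating rats average roughly 16–32 g, so considerable tenderness could hide above her strongest filament.

She should repeat the work with animals trained for about 12 days to stand and eat without pause from her fingers. Removing the food whenever they snatch discourages a movement easily mistaken for withdrawal. She should add 26, 33 and 40 g filaments and confirm that three pre-injection baselines lie within range. Starting at 8 g, she should choose a weaker filament after each quick recoil and a stronger one otherwise, counting slow turning or sniffing as negative. Six responses around the crossover give a threshold by Dixon's method.

The untreated side is also an unsafe reference. After nerve constriction, the opposite side's threshold can rise and imitate tenderness on the treated side. Whether fillers do this is unknown, so she should track each side against its baseline and against vehicle-injected rats, with identical fasting and treats.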